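Five millimolar is a great deal of cysteine-modifying reagent. Yet it may only partly inhibit a transporter whose cysteine faces the cell's interior, because so little crosses the membrane. Add enough detergent and inhibition becomes complete. What looked like a property of the protein was a limit on entry.

Or take RNA staining in tadpole tails. The notochord stains well just after amputation, then weakly once the wound seals it off from the reagents. You would swear that the gene had switched off. In both cases the signal depends on access, and when access changes with time, it can counterfeit a time course.

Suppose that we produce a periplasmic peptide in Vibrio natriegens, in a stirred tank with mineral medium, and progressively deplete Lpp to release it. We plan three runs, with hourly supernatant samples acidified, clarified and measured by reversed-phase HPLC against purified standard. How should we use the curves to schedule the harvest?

Notice that we are loosening a membrane while trusting one mild treatment to expose the product at every hour. In E. coli tanks with strong Lpp depletion, this assay can miss almost all the peptide, probably because shed vesicles enclose it. For Vibrio that is only a suspicion. But if vesicles accumulate, they would act like the healing wound, and our late samples would read low. We might harvest too early, with all three runs agreeing beautifully.

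So settle recovery before scheduling anything. Spiking won't do it, because added peptide is already outside. In the first run, reserve untreated supernatant at each hour. Heat it in SDS sample buffer and quantify the intact band on Tricine gels, against a standard series on each gel. If HPLC is sound, it should agree within replicate error early, midway and late. If it falls short, choose your harvest time from the gel curve.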